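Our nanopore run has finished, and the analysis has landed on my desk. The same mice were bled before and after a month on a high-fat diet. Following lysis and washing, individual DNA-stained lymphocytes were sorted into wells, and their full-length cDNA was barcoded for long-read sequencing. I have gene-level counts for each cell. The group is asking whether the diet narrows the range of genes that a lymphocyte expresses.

A quick before-and-after comparison could blame the diet for reads swallowed by globin. Red cells can enter wells alongside lymphocytes whichever sequencer follows, possibly affecting well over a third. I have no firm rate for this design, so I will check. My per-well score will be log(normalised counts per million + 1), averaged across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. I will bin it at any gaps between histogram peaks, leaving it continuous otherwise, and model detected genes on diet, mouse and that covariate. Positive wells stay if their lymphocyte identity and non-globin depth are sound.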